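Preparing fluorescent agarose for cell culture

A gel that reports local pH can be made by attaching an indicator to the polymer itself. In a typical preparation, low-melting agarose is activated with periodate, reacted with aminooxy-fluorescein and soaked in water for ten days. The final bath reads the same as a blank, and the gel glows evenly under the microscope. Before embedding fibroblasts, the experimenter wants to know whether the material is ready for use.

Much of that glow may come from unbound dye, which can persist in agarose through weeks of aqueous washing, even when the bath looks clean. Dissolve the polymer completely in DMSO (20 mL per 150 mg dry mass), precipitate it with acetone and soak it overnight in 200 mL acetone. Rinse, dry and recast it.

Then test the gel itself by fluorescence recovery after photobleaching (FRAP). Bleach several 10 µm spots and watch each for about 500 seconds, following one for 1–2 hours. They should stay dark. If fluorescence returns, purify again.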